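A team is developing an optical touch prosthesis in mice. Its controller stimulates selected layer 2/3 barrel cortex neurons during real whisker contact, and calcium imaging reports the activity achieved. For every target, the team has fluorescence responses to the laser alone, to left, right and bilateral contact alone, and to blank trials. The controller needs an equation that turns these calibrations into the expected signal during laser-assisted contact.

Start with what produces the signal. The laser alone evokes a mean response P. Contact alone evokes S, which already reflects both excitation and inhibition. Independent contributions would give a combined response C = P + S.

However, calcium mainly reports spikes. A nearly silent neuron can be inhibited by contact and still show S near zero, because it has little firing to lose. Once the laser makes it fire, that inhibition can become visible. We therefore write C = P + S − D, where D is the net shortfall.

The size of D must come from measurement, and it depends on tuning. In well-driven, contralateral-preferring cells it averages about zero, although they may still receive inhibition. In untuned and ipsilateral-preferring cells it is roughly 0.1 ΔF/F. No shared correction can fit both.

The controller should therefore classify targets from the contact and blank trials, then use C = P + S for well-driven cells and C = P + S − 0.1 for the others.

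Support for these values is limited, and suppression could be divisive, making D vary with P. Interleave laser, contact, combined and blank trials at each operating power, and refit D = P + S − C for each class.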